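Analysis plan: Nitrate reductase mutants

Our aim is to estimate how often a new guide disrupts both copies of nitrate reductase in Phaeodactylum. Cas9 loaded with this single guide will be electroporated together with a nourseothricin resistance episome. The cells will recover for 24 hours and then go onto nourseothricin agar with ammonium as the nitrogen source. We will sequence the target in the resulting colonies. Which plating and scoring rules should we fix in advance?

We will use the planned antibiotic agar without added adenine. That supplement prevents heavy colony losses when new APT knockouts are selected on 2-fluoroadenine. Here the only guide targets nitrate reductase and the selective agent is nourseothricin, so standard plating is correct.

Colonies will be picked without regard to size and scored as having two, one or no disrupted alleles, with unreadable results listed separately. We will report the fraction of tested antibiotic-resistant colonies confirmed to have both alleles disrupted, together with a binomial confidence interval.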